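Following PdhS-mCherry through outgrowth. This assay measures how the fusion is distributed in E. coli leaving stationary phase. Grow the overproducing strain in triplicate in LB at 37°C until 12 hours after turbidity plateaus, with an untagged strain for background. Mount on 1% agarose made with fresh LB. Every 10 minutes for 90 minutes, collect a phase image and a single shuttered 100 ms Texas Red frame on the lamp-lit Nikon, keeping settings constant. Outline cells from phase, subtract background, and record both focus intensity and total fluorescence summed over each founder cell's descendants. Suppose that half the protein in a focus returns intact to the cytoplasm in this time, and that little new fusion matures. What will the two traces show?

Let's start with what the camera counts, which is light from mature mCherry, wherever it sits. Moving an intact fusion from a focus to the cytoplasm relocates that light without removing it. Growth dilutes the signal per pixel, but summing over each founder's descendants recovers it. With little new fusion maturing, we are following a nearly fixed pool.

What else could make a focus fade? Bleaching could, so we add up the dose. Ten shuttered frames of 100 ms give one second of lamp illumination. To halve the signal, we would need to lose about 7% per frame, whereas a rough expectation for mCherry under an ordinary lamp is a few percent over the whole series. Bleaching would also lower the lineage total in the same proportion, so we would recognise it.

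Could packing in the focus hide fluorescence that reappears on release? The chromophore is shielded inside its protein barrel, which limits self-quenching, so brightness per molecule should change little. A more practical overlap is the cytoplasmic glow beneath the focus, which the untagged strain cannot correct for. It should be modest against a bright focus, and we can remove it by measuring the focus above its local surroundings.

Now imagine that nothing dissolved. We would see foci passing to daughters at about their original intensity, with a flat total. If the fluorophore were being bleached or destroyed instead, the total would fall. Neither looks like redistribution.

So we expect the focus trace to fall to about half its starting value over 90 minutes, while the total summed over each founder's descendants stays approximately flat. The light lost from the focus appears in the summed diffuse signal, even though individual daughters may look dimmer as they grow and divide.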